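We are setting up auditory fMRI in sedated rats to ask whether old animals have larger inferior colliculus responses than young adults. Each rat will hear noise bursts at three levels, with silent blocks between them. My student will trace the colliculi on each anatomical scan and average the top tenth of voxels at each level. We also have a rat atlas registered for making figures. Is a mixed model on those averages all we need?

Keep the model, but feed it more than one extraction. In humans with one-sided tinnitus, a larger collicular response obtained with individual tracings and per-condition voxels can become non-significant with a common template and fixed voxels. Whether ageing rats behave similarly is an open question, and your single analysis could not reveal it.

Put your atlas to work first, because the boundary seems to be the bigger factor in the human case. Have your student trace with ages concealed. Within both the tracing and the atlas region, select the top 10% of voxels from each rat's F-test of all noise levels against silence, and calculate percent change from their baseline. Fit the same model to each, then compare the old-minus-young estimates and their confidence intervals.

Next, within each boundary, replace that fixed selection with your level-by-level selection and compare again.

If the estimates plainly conflict, report that the age effect depends on method, and if the intervals are too broad to judge, call it provisional. Conclude that old rats respond more only when all four versions support it.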